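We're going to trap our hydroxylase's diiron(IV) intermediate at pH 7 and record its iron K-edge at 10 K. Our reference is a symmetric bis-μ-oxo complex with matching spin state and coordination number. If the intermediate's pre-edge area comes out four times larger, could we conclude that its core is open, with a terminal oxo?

You would be naming a structure from one observable, and different combinations of properties can land on the same value. On native gels, the enzyme SOD1 with a green fluorescent tag runs almost with untagged mouse SOD1, because charge and shape count as well as mass.

Likewise, uneven bridging bonds contribute to area as well as terminal ones. Your reference doesn't control for them, so you could mistake a closed core for an open one.

You could conclude only that at least one iron is far from centrosymmetric. In calculations, a distorted closed core can deliver your entire fourfold increase. To claim opening, look for an EXAFS Fe–Fe distance of 3.2 Å or more, rather than 2.8–3.0 Å, together with similar Mössbauer isomer shifts for the two irons. Calculated areas can't replace either measurement.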